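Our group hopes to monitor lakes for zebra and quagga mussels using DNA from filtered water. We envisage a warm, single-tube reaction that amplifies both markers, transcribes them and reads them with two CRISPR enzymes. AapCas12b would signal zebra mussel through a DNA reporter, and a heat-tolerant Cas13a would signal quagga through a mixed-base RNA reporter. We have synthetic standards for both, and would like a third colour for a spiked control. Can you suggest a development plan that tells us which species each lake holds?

The standard design assigns DNA reporters to Cas12b and RNA reporters to Cas13a, but activated AapCas12b cuts many RNA reporters too. A lake holding only zebra mussels could thus be recorded as holding both species. Such mixtures misreport in some laboratories and behave well in others, so work through these steps.

1. Run the complete mixture with each standard separately at 1 ng/µL, and with no target. If each standard lights only its own colour, retain your two-species design and go to step 6.

2. If zebra standard lights the quagga colour, the candidates are cleavage by Cas12b, contaminating quagga template, or Cas13a responding to the wrong product. Repeat without Cas13a. Continued signal favours the first, while a dark channel favours the other two and calls for checking reagents and guide specificity.

3. Where Cas12b is responsible, give it a poly(T) reporter, and detect quagga with HheCas13a and poly(U). Neither enzyme cuts the other's reporter. A usable one-pot signal from HheCas13a is not assured, so screen primers and guides, confirm the response and repeat step 1.

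4. One option for the spiked control is TccCas13a with the mixed-base reporter. Cas12b will still light that colour, so interpret it only in zebra-negative samples, and accept a zebra signal as evidence of a valid reaction. TccCas13a also attacks poly(U), so use less of that reporter and inspect the quagga channel in a control-only tube.

5. Start from 80 nM of each enzyme–guide complex, with poly(T) at 4 µM, poly(U) at 1 µM and mixed-base reporter at 2 µM. Incubate synthetic standards for an hour at 56 °C.

6. Validate with lake extracts, and with scarce quagga DNA amid abundant zebra DNA. Return to step 1 if the buffer, temperature or Cas12 enzyme changes.

Run the separate standards now, and adopt HheCas13a with poly(U) only if the stray signal outlasts the removal of Cas13a.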